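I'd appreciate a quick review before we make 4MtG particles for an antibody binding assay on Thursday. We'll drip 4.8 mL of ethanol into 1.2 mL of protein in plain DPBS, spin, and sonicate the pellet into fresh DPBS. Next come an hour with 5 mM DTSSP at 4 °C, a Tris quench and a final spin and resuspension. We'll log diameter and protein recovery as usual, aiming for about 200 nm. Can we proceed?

The size of 4MtG particles depends on how much DTSSP is present while ethanol is forming them, with higher doses giving larger particles. That becomes a problem when people put the crosslinker in at the start and hope for a small product.

Your protein meets the ethanol in plain DPBS, and the DTSSP arrives after pelleting and redispersion. This order already suits your target, and you can expect an average of roughly 200 nm. Make Thursday's batch as written, log your usual measurements and go on to the binding assay.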